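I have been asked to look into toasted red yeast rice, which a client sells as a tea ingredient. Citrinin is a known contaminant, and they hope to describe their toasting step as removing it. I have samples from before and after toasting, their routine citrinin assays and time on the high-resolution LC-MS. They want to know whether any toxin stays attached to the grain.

A drop in citrinin cannot tell me how much is bound. My first thought is to model the grain with methyl glucoside, but that can consume citrinin while leaving almost no identifiable conjugates. I need real starch, cut into measurable pieces afterward.

I'll dry 200 µg citrinin onto 100 mg starch and heat it at 140 °C for an hour, alongside each ingredient alone. Then I'll add 2 mL water and 100 µL heat-stable α-amylase, hold at 95 °C for 30 minutes, and clean up with acetonitrile.

The intact ester will barely show, so my targets must be citrinin + sugar − H₂O − CO₂. That gives protonated ions at m/z 369.154, 531.207 and, less certainly, 693.260. I'll require agreement within 5 ppm and elution before citrinin, and rule out peaks explained by the controls.

The rice will need amylase followed by amyloglucosidase, ideally with triple-quadrupole transitions for 369 developed from my model. Evidence for this chemistry is limited, so I'll try spiked, toasted rice first. Any amounts will be semiquantitative, and the conjugates' toxicity is unknown.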